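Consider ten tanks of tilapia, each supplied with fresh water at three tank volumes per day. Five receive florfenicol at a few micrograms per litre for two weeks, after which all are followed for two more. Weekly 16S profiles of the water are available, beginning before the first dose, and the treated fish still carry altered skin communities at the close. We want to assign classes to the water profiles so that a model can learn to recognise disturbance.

In a mixed tank with flow Q and volume V, the fraction of original water remaining after time t is exp(−Qt/V). Here that is about 5% after one day. Drug and suspended bacteria leave with it, whereas attached skin bacteria can stay. A water shift therefore lasts only if growth or shedding renews it, and it can plausibly fade within a week despite altered skin. At low doses it can also take two weeks to develop. Dilution alone cannot fix either timing, and the evidence is slight, so we must measure divergence.

Write each profile as a shared date effect, plus tank variation, plus any current treatment effect. Comparing within a date controls for the first. Distances among controls estimate the second. Thus, with Bray–Curtis at equal depth in training tanks, calculate:

E = mean treated-to-control distance − mean control-to-control distance.

Label a date's treated water disturbed when E clearly exceeds its pre-dose value, supported by PERMANOVA permuting whole tanks. Label control-like dates "no detectable disturbance" and omit ambiguous ones. Positives lacking a current effect would offer the model little to learn except tank identity.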